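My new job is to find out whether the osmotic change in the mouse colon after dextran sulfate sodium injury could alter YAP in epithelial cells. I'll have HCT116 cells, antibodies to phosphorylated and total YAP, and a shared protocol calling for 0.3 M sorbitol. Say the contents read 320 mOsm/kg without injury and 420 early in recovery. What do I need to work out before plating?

The concentration matters most. Sorbitol doesn't dissociate, so the mM I add should roughly equal the tissue's gain in mOsm/kg. Here that is 420 minus 320, giving 100 mM. The shared protocol would triple it.

I can't assume that tripling just makes the answer easier to see. YAP phosphorylation drops within 20 minutes in HeLa cells at 0.1 M, an effect that runs through OXSR1, yet it climbs in HEK293T cells at 0.4 M. Perhaps severity makes the difference, or perhaps it is how phosphorylated YAP was to begin with. Other labs' findings are mixed, and I'm using another line, so I need to see the direction for myself.

First, I'll plate all wells from one suspension and feed them the same serum concentration, so that their baselines are comparable.

Second, I'll make 0.4 M sorbitol in that medium, which takes 3.64 g in a final 50 mL. One part of this with one part medium gives 0.2 M, and one part with three gives 0.1 M.

Third, I'll switch the wells to warm medium containing 0, 0.1, 0.2 or 0.4 M and lyse them at 20 minutes. The controls get a medium change too.

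Fourth, I'll express phospho-S127 as a ratio to total YAP and compare each dose with the control, repeating on separate days.

Fifth, I'll measure CTGF and CYR61 RNA from matching wells. Under heavy stress YAP can move into the nucleus despite extra phosphorylation, so I won't call it on or off from a band.

Even a clean result would leave osmolality unproven as the trigger in the animal. I'll frame the report as what a colon-sized rise does to HCT116 cells, and base it on the 0.1 M wells.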